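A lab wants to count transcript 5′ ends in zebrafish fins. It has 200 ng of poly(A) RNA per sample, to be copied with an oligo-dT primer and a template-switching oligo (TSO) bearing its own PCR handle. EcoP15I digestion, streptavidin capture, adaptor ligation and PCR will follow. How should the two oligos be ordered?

Most people would biotinylate only the TSO, so that beads select 5′ ends. But consider what becomes a read: anything with biotin, the TSO handle, an adaptor and the right length. If reverse transcriptase copies the oligo-dT primer to its free 5′ end and switches templates, that byproduct can qualify. A bulky end should hinder this, while biotinylated poly(A) fragments lack the handle needed for exponential amplification. Therefore, put 5′ biotin-TEG on both oligos. The mechanism is untested and the suppression unquantified, so count primer-containing reads, in both orientations, before filtering.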